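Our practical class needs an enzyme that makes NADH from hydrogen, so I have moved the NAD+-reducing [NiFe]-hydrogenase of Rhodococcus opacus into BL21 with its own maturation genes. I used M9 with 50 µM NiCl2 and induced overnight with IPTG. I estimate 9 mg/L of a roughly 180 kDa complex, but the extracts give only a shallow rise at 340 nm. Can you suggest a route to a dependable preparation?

Your main experiment should be a nickel series extending both below and above 50 µM. Just adding more could backfire. The Cupriavidus necator soluble enzyme in M9 autoinduction is content with 1 µM and may suffer at 25–100 µM, yet its IPTG-induced regulatory counterpart can profit from 100 µM. The reason is unknown and the evidence is patchy and conflicting, so verify everything below for your enzyme.

Begin with demand. At one nickel per complex, 9 mg/L divided by 180 kDa is 0.05 µM. That is only a floor, as BL21 takes up nickel inefficiently.

Next, confirm that your plasmids include hypA and hypB. Going by the Cupriavidus soluble enzyme, more nickel will only partly make up for their absence. Consider adding the permease HoxN1, which can double or triple that enzyme's activity where extra nickel cannot. It also makes high doses more damaging, so titrate that strain separately.

Then slow production down, since IPTG may give inactive protein. Try M9 containing 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin. Allow 36–40 hours at 22–25°C, and sample around that window, because the complex may fall apart in older cultures.

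Now run triplicate flasks with 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, noting their final densities. Break the cells under argon in buffer with 50 mM succinate. Follow NAD+ reduction under hydrogen, with 5 µM NADH present to avoid an activation delay. For U/mg, multiply the absorbance change per minute by the assay volume in mL, then divide by the product of 6.22, the path in cm and the mg of protein.

Write the lowest dose that achieves peak activity into your class protocol. Good Cupriavidus extracts reach about 2–3 U/mg, or 4–7 with permease, although yours may differ. If you remain far below that, examine induction, harvest and lysis together with the dose.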